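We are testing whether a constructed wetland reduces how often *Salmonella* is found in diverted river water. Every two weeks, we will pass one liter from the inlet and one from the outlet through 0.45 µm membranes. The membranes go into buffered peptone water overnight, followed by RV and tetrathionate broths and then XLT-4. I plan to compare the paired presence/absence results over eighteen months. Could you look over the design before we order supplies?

Order one more XLT-4 plate per membrane. Whether you catch the cells on filters or swabs, both broths can miss waterborne *Salmonella* that remains culturable in the peptone water. If that happens more at the outlet, you will credit the wetland with removal it never achieved.

1. On the day you inoculate the broths, also streak each incubated pre-enrichment straight onto XLT-4, working at BSL-2.
2. Hold the plates at 37°C and examine them at 24 and 48 hours.
3. Purify up to three suspect colonies and confirm by PCR or agglutination.
4. Accept a confirmed isolate from any route as a positive. Enter "not detected" only if all three routes fail.
5. For inlet and outlet separately, divide direct-only positives by all positives, and run your paired comparison with and without them.

Use all three routes from the first visit to the last, since broth recovery can shift with season. The supporting evidence is limited and comes from creek swabs, and competitors may overgrow direct plates from plain peptone water. Step 5 will show what you gain with membranes.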